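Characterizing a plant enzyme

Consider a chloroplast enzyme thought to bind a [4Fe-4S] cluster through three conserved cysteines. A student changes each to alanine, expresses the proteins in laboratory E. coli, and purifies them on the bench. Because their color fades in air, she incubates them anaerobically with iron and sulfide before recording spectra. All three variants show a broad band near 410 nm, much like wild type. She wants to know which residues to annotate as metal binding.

These spectra cannot exclude any of the three cysteines. Reconstitution shows what a protein can bind under generous conditions, and a site missing one ligand may still fill almost completely. Such a variant can also retain roughly two-thirds of normal activity, despite holding its cluster poorly during expression or purification.

The more revealing spectrum is taken earlier. Purify the proteins with matched air exposure, scan them immediately, and calculate:

Relative occupancy = (A410/A280 of variant) / (A410/A280 of wild type).

Then reconstitute identically, desalt, and scan at equal concentrations. A deficit that disappears after reconstitution suggests a weakened site.

Next, prepare the three double variants and the triple, check their folding, and assay equal amounts within the linear range. Progressive loss of cluster and activity supports the assignment. The reconstituted triple is the candidate cluster-free control and provides an estimate of nonspecific absorbance. Establishing cluster type also requires iron and sulfide analysis and EPR.

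Evidence for this tolerance comes from few proteins, and many enzymes are inactivated by one substitution. The full series shows how this one behaves.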